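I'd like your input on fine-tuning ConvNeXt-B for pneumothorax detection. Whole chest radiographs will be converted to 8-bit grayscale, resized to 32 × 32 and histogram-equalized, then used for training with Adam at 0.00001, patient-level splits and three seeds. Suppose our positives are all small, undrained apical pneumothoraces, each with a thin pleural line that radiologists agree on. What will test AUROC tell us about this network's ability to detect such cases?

The first thing I'd check is what survives the resizing. A radiograph spans roughly 350 mm, so at 32 × 32 each pixel covers about 11 mm. A pleural line is under a millimetre thick, and the rim of air in a small apical pneumothorax is at most a pixel or two wide. The line will be averaged with ribs, clavicle and lung, and the absence of vessel markings beyond it will be lost too. A slight darkening might remain, but it will be small against differences in anatomy and positioning. Histogram equalization cannot recover the detail. At 512 pixels, about 0.7 mm each, some blurring would be a modest concern, but here you lose the defining sign.

The network can still respond to body build, projection, posture and gross lung disease. Your positives have no drains, which removes one shortcut, but they may be disproportionately tall, thin patients or people imaged after a procedure. Patient-level splits preserve those associations, so you could get a respectable, reproducible AUROC even if every pleural line were erased beforehand.

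Test AUROC will therefore tell you almost nothing about ConvNeXt-B's ability to detect these cases. I'd expect a value near 0.5 with well-matched negatives, and anything much higher would most likely reflect those correlates. Go back to the originals and train at around 1024 pixels, or use apical crops at high resolution, confirming that the line is visible after preprocessing. Match negatives by projection and clinical setting, and check that masking the apices removes the discrimination.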